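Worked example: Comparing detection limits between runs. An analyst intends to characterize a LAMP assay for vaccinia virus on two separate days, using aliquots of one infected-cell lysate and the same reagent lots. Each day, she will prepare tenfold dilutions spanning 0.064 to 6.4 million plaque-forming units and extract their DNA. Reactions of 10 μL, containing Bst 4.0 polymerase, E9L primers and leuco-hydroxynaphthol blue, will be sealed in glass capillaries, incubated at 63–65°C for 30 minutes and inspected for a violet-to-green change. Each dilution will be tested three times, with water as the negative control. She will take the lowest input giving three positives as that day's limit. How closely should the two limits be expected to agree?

The two limits should be identical or differ by one tenfold step.

Using the same lysate and reagent lots keeps the genome-to-PFU ratio and reaction chemistry essentially constant. Ordinary pipetting and extraction differences, roughly twofold, are small beside the dilution spacing. Inputs well above the limit should therefore turn green on both days, while those well below it should fail.

A one-step shift can occur when a dilution falls near the threshold. If each reaction there has an 80% chance of turning green, all three will do so only about half the time. Such a shift is consistent with normal sampling variation and a reproducible assay.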